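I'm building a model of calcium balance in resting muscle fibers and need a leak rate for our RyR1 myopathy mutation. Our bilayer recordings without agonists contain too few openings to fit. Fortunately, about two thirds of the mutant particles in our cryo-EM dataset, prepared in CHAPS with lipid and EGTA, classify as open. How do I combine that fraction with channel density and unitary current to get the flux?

Keep that fraction out of your model. CHAPS with lipid probably activates sensitized receptors, so using it could grossly inflate the leak. Calculate flux as channel density × open probability × unitary calcium current/(2F), with F the Faraday constant. Bound the probability using your resting recordings, and check against leak measured in fibers.

To interpret the particles, image identically prepared wild type and record both channels with 2 mM ATP at 40 nM free calcium. If the mutant ranks higher in both, you have evidence of sensitization, though still no physiological open probability.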